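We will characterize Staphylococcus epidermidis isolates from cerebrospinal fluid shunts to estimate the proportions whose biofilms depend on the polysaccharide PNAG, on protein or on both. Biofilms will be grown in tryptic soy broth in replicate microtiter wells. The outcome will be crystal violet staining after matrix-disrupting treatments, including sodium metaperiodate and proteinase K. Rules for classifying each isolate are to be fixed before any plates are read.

PNAG dependence will be assigned from detachment by the PNAG-cleaving enzyme dispersin B (200 µl, 20 µg/ml in Tris, 30 minutes, 30°C). Periodate spares some PNAG-dependent biofilms despite successful positive controls, so pairing it with protease alone could count mixed matrices as protein-only.

Parallel washed wells will receive proteinase K (100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5) or metaperiodate (10 mM in 50 mm sodium acetate, pH 4.5) for two hours at 37°C. Detachment will mean a staining loss exceeding replicate variation, relative to matched buffer wells that stain well above background. ATCC 35984 and a PNAG-independent biofilm former will serve as controls.

Isolates detached at least partly by each enzyme will count as mixed. Detachment by periodate without dispersin B sensitivity will not count as evidence of PNAG, because other sugars are also oxidized. Where neither of those reagents works, PNAG status will remain unresolved.

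Because laboratories disagree on whether periodate resistance appears, we will tabulate both responses for every isolate. Follow-up assays will use dispersin B unless both reagents detached that isolate under the same conditions.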